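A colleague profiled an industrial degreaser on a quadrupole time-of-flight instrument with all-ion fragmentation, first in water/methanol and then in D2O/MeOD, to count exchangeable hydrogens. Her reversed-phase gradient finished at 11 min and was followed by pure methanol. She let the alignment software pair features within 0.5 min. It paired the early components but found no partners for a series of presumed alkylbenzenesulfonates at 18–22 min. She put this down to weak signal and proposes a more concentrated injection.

She should search her existing data first. Surfactants with a polar head and long apolar tail that normally elute in the methanol hold can emerge up to about 10 min sooner in deuterated solvents, far outside her tolerance.

She should rematch all hold features from 9 min to beyond their original times, as some may not move, and inspect 11–14 min for a cluster of sharper peaks. Accurate mass, fragments and consistent homologue movement should confirm each pair. The shift is established for only one column type, so a late surfactant standard run in both eluents should verify it.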